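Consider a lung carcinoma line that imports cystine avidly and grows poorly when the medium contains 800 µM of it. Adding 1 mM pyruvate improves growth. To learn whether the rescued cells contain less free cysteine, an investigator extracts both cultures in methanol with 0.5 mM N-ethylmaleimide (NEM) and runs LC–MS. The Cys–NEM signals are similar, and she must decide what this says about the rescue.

The cultures differ in pyruvate, a carbonyl that binds cysteine reversibly. Even dilute NEM pulls the bound cysteine back out, so Cys–NEM counts both pools and can conceal sequestration completely. Extract parallel wells in plain 80% methanol instead. Use HILIC–MS to measure 1DC and 3GC, the irreversible conjugates that cysteine forms with triose phosphates in living cells, and normalise each to a labelled standard. Provided that triose phosphates and conjugate export are unchanged, a decrease points to less free cysteine. These surrogates give relative comparisons only.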